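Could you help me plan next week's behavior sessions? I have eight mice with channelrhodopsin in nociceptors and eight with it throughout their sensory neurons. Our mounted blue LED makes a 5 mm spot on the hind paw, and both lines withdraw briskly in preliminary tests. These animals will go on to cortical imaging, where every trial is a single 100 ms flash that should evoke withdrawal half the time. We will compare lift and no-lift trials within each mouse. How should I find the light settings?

An ordinary intensity series with square pulses will do this.

Pulses can mislead when the question is whether two sensory populations drive behavior differently. Their abrupt onset synchronizes afferents, and lines that look alike may separate under slowly rising light. Your imaging trials, however, are all 100 ms flashes, and you are calibrating each mouse to that very stimulus. A ramp would not give you the setting you need.

1. Habituate the mice to the apparatus, using the floor and any restraint that imaging will involve.
2. Fix the LED distance and spot size. Measure power at paw level and divide by the spot area, about 19.6 mm², to obtain irradiance.
3. Find the approximate range, starting dim. With a spot this large, threshold may lie below 0.5 mW/mm².
4. Choose five intensities that run from rare to nearly certain withdrawal. Deliver five 100 ms pulses at each, in shuffled order, while the paw is still and flat. Two minutes between trials is a reasonable starting interval.
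5. Score withdrawal from video by a rule set beforehand. Repeat any trial in which the light missed the paw.
6. For each mouse, plot the fraction of withdrawals against intensity, fit a logistic curve, and read off the 50% point. If your intensities do not bracket it, shift the range and repeat.
7. Give opsin-negative littermates the brightest pulse to check that the flash alone does not provoke movement.
8. On the imaging day, verify each setting with fresh pulses. Adjust it if the mouse nearly always or almost never responds, and watch for drift during the session.

Use each animal's own value, and report it with the pulse duration and spot size.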